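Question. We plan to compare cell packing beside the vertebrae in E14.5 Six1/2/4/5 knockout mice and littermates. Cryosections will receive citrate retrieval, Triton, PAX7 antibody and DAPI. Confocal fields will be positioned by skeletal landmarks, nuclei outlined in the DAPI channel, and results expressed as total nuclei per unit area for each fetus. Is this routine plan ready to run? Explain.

Model answer. Counting stained objects in a mutant raises the possibility that the mutation weakens the stain, making cells seem to vanish. For that to happen, inclusion in the count must depend on a molecule whose amount the mutation can lower.

A PAX7 count in these fetuses would meet that condition. Mutant progenitors probably express less PAX7, and go undetected unless sections get acetone at −20°C for 10 minutes and a 10-minute air-dry before blocking.

In this plan, though, PAX7 selects neither the fields nor the nuclei. DAPI binds DNA, which a progenitor keeps however little PAX7 it makes, so it is counted either way. The plan is ready. Stain as described, and compare total nuclear density between genotypes, with the fetus as the replicate.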